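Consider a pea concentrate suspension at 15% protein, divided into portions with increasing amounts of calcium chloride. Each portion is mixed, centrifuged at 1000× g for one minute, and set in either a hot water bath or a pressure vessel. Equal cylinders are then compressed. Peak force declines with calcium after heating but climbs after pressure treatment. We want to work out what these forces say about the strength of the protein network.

Peak force depends on both the network and its flaws. Calcium can weakly gel the suspension, so bubbles survive centrifugation. Heat merges them into voids, while pressure shrinks them. Heated samples can therefore lose hardness with an unchanged network.

Two unknowns require further observations. Small deformations are generally less sensitive to flaws than fracture is, so measure the storage modulus within the linear range. Then cut each gel to see its voids. Lower hardness with steady modulus and larger voids suggests defects. Lower hardness and modulus without voids suggests network weakening.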